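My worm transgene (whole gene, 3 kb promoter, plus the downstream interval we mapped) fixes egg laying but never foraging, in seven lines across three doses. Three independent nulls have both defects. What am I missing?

You're most likely missing a distant regulatory element, or an alternative first exon, needed in the cells that control foraging. Mapping only locates sequence that differs between strains, so other essential elements can lie far beyond your interval, on either side of the gene. Three independent nulls make the gene assignment convincing, seven lines across three doses argue against bad luck with arrays, and the egg-laying rescue shows you make functional protein.

Even one fosmid may be too short, so I'd co-inject overlapping fosmids, which can recombine in the array, at about 10 ng/µL each with your usual marker and carrier DNA. Aim for roughly 25 to 40 kb on each side, including the whole of any neighbouring gene containing your interval. You may need less, so also inject each alone, and score at least three lines per mix. Meanwhile, consider these in order:

- An enhancer may lie beyond your flanks, possibly inside a neighbouring gene. If the fosmids rescue, check that disrupting your gene in them abolishes rescue, then trim each end or add conserved, accessible regions to your construct to find what's needed.
- A foraging-specific isoform may start upstream of your 3 kb. Check RNA-seq and trans-splice sites for an unannotated first exon. Fosmids could fix this too, so distinguish it by expressing that isoform's cDNA in the relevant cells.
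- Arrays may express poorly in those cells, or foraging may need a narrow dose range. All three doses probably gave multicopy arrays, so try a single-copy insertion. If your arrays disturb foraging in wild type, suspect overexpression or the co-injection marker, especially if it's rol-6.
- The nulls may share something besides loss of your gene. This matters mainly if they came from one parental strain or all delete a neighbour's regulatory element. Assay the parent and check the lesion positions.

The most informative companion experiment is to add an SL2 fluorescent reporter to the endogenous gene by CRISPR and compare it with the same reporter on your construct. Cells labelled only by the knock-in are your candidates, and rescuing foraging with cDNA expressed there would establish the site of action. If the fosmids and single copy both fail, widen the span or try complex genomic carrier DNA to limit silencing, and repair one null at its locus to confirm causality.

Score blind on matched lawns, using array-negative siblings and marker-only lines as controls. Keep your current lines, too: they already suggest that the foraging defect isn't just a consequence of being full of eggs.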